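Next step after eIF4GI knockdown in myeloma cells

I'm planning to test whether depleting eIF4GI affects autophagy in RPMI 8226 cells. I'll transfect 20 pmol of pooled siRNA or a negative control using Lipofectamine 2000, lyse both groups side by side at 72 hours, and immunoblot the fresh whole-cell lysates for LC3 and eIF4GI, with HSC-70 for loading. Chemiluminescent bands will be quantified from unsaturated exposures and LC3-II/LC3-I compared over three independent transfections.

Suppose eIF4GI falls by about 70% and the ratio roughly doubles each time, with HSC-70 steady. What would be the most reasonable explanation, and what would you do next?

LC3-I becomes LC3-II when it is lipidated on autophagic membranes, so a doubled ratio suggests more of those membranes. Loss of LC3-I could also raise it, since that form is labile and less readily detected. However, LC3-I would have to halve selectively in every knockdown sample. Fresh lysates processed together make such a handling artefact unlikely, and comparing each band with HSC-70 would expose any fall from reduced synthesis.

The more substantial ambiguity is that LC3-II is itself degraded in lysosomes. Either faster formation or slower clearance could produce a twofold rise. Induction is more plausible, because eIF4GI depletion partly mimics nutrient limitation and mTOR inhibition, but a single steady-state measurement cannot establish it.

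The most reasonable explanation is that eIF4GI depletion increases autophagosome abundance, probably by inducing autophagy. Next, treat both groups with vehicle or a saturating dose of bafilomycin A1, roughly 100 nM, for the final two to four hours, and measure LC3-II against HSC-70, with p62 as support. A larger bafilomycin-induced increment after knockdown would confirm increased flux, whereas raised basal LC3-II with little further increase would indicate impaired clearance.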